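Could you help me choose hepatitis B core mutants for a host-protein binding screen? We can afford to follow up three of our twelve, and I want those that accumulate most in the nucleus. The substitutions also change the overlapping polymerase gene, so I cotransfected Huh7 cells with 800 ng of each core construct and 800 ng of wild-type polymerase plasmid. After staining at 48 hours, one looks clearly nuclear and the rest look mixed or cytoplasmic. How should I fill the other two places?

Repeat the imaging before choosing. Added polymerase tends to retain core in the cytoplasm, so your equal mix could be hiding good candidates. Keep polymerase plasmid below one-fifth of the core plasmid mass: try 200 ng with 1,400 ng of core for every construct. That limit is only a guide, so check lower polymerase doses on your nuclear mutant, holding core constant.

Include wild type with identical dose, timing and antibody, since it can be nuclear too, especially early or when weakly expressed. Confirm comparable expression by Western blot, then rank mutants against that baseline.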